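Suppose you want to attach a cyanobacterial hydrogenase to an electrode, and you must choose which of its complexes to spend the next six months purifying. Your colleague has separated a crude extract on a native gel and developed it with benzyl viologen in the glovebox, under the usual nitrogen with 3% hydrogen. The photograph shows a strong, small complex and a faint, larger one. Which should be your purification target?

Most people would pick the darker band, but the best candidate may be missing from that photograph. Glovebox gas supplies roughly thirtyfold less hydrogen than pure gas, and that can hide a major complex while others stain well. So build your shortlist again. Seal a fresh gel in anoxic 1 mM benzyl viologen, flush with 100% H2 at a vented station, and keep it under hydrogen until no further bands develop. This effect is documented only narrowly, so compare a matched gel in glovebox gas. Then test your candidates at the electrode's intended hydrogen pressure.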